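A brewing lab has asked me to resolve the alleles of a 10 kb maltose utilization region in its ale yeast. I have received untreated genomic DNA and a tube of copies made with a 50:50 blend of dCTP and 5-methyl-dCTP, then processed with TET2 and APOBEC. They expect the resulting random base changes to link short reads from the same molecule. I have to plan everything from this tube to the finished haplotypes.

I will include 5-methyl-dCTP in the PCR, even though it has already been used to mark the copies. Enzymatically converted DNA this long can give little or no complete product on plain dNTPs, and the additive can make it amplify well. It pairs with G, leaving the marks intact. The evidence is qualitative and does not extend to yeast, so I need a pilot.

First, I will pick a long-range polymerase that reads uracil and incorporates the analogue, with nucleotides supplied separately. My primer sites must either resist conversion or convert predictably.

Each 50 µl reaction gets converted DNA, enzyme, 1× buffer, about 2 mM total magnesium and 0.3 µM of each primer. My starting nucleotide mix is 100 µM 5-methyl-dCTP, 100 µM dCTP, and 200 µM each of dATP, dGTP and dTTP. A parallel control gets standard dNTPs.

After two minutes at 94 °C, I will cycle through 15 seconds at 94 °C, 30 seconds at the primers' annealing temperature, and 10–15 minutes at 65–68 °C, adjusted for the enzyme. The methylated product may need stronger denaturation.

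I will sample both tubes between cycles 15 and 30 and choose the earliest point with enough 10 kb product on a gel. If yield is weak, I will change the methylated fraction first and the extension temperature second. I cannot count on cooler extension as a substitute.

Distinct patterns will tell me the template count, and I want at least 100-fold coverage of each, with roughly 40–60% of cytosines converted. I will sequence the untreated DNA to recover the original bases and flag molecules that switch haplotype as chimeras. Expecting around seven substitution errors per template, I will build each haplotype from at least ten.

Finally, I will label the product as artificially methylated, since that could affect cloning, restriction digests or direct long-read basecalling.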